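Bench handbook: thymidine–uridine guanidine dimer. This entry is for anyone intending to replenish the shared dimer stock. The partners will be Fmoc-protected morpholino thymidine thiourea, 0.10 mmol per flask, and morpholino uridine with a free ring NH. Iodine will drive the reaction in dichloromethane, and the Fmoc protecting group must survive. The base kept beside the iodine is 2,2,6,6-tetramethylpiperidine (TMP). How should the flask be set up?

1. Leave TMP on the shelf. Although bulky, it forms adducts that are this coupling's major side products and reduce the yield.
2. Dissolve 0.11 mmol of the uridine in 2–4 mL of dry dichloromethane, and add 0.12 mmol of iodine as activator.
3. Add 1–2 mmol of N-ethylmorpholine. It lacks a competing NH, and this large excess improves the yield without removing Fmoc.
4. Add the thiourea and stir at room temperature.
5. Since the quantities and timing need confirming, sample a small first batch at 15, 30 and 60 minutes. Work up when product stops increasing.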